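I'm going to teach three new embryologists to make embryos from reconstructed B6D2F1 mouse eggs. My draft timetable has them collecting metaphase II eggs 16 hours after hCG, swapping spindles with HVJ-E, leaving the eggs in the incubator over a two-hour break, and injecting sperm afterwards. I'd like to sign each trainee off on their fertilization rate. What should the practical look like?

I should teach them to inject the intact egg, then swap spindles straight away. That holds fertilization close to what injection alone gives. On my draft timetable, some eggs would reach anaphase without sperm, fewer would fertilize normally, and I might blame the trainees.

Not every lab sees this gap, so I'll first run both sequences beside injection-only controls on several days, using eggs of matching age. I'll count survivors, then those with two pronuclei and a second polar body. If injecting first keeps winning, it goes on the training sheet.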